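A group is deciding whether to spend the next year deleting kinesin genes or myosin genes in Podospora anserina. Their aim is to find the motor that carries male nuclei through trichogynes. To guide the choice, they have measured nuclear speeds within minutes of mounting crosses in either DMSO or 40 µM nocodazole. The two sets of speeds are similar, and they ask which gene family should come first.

Speed reflects the tracks remaining after treatment. Unchanged speed therefore implies either that microtubules are unnecessary or that enough survived. Podospora bundles can outlast 175 µM, so these data cannot rank the motors.

To separate the explanations, remove the bundles, which acutely takes about 350 µM. Keeping DMSO near 1% then requires a roughly hundredfold stock, so use 33 mM. Because laboratories report mixed results, check tubulin-GFP trichogynes across 30 to 350 µM at the same imaging delay. Remeasure speeds at the lowest clearing dose, with matched DMSO, before choosing genes.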